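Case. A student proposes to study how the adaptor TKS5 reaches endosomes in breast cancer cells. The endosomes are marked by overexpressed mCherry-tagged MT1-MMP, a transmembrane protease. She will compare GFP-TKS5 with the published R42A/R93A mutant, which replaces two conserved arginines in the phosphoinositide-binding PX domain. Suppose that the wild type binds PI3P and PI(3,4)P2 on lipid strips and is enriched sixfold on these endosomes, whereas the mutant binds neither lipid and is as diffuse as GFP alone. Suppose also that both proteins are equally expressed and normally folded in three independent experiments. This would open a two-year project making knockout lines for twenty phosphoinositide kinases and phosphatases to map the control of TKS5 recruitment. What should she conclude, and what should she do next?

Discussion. It looks like a clean chain, in which losing the arginines abolishes lipid binding and therefore recruitment. Let's see where it could break. Poor expression and misfolding are excluded, and a sixfold enrichment falling to the GFP baseline is hardly marginal. Lipid strips can misreport specificity, but PI3P is a familiar PX ligand and is plentiful on endosomes, so that alone doesn't trouble me.

What she hasn't done is change a lipid in a cell. The mutation causes two losses, and all twenty knockouts assume that one explains the other. Suppose it doesn't. A basic pocket that holds a lipid phosphate could also hold an acidic or phosphorylated protein, and replacing the arginines would destroy both contacts while preserving the fold. Her endosomes are also loaded with overexpressed MT1-MMP, which I know works with TKS5 in invasion. Its cytoplasmic tail, or something bound to it, could be the docking site. That would give every result she has.

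Which account is stronger? The tail is short and rather basic, so it isn't an obvious direct partner for those arginines, although a bridging protein remains plausible. I still lean toward a lipid contribution, but only moderately, and that is too little to support two years when the dependence can be tested in weeks.

For now she should conclude that recruitment to these endosomes requires one or both arginines. Next she should acutely deplete the lipids, using VPS34 inhibition for PI3P and an endosome-recruitable INPP4 phosphatase for PI(3,4)P2, separately and together, while following wild-type TKS5. Lipid probes in parallel cells must confirm depletion, since persistence would otherwise mean nothing. She should also measure recruitment without overexpressed MT1-MMP, using an endogenous endosomal marker, to see whether her label creates the docking site.

If TKS5 leaves with the lipids and is recruited at native protease levels, the knockouts are justified, starting with enzymes for the responsible lipid. If it stays after the probes have gone, she should look for a protein anchor. The knockout lines wait for that answer.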